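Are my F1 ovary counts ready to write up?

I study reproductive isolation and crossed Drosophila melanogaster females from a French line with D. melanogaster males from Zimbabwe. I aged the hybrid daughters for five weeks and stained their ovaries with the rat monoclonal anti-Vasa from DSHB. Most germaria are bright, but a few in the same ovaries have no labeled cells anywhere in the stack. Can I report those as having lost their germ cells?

Both of your lines are melanogaster, so the antibody recognizes Vasa from either parent, and yes, you can. The hybrids that cause trouble come from melanogaster mothers and simulans fathers. Their germaria and youngest egg chambers may display only simulans Vasa, which this monoclonal cannot detect, so they need a reagent shown to work in both species. Crossing two melanogaster populations creates no such blind spot. Keep your existing counts, give the number of occupied germaria out of all those inspected, and mention the antibody and how you sampled the ovaries.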